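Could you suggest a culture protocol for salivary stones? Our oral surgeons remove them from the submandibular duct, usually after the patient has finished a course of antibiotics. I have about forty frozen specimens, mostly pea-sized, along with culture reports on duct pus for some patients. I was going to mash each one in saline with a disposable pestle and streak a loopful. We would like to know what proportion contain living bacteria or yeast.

Break the stones down to a slurry with one short bead-beating cycle. A 10 µL loopful samples just 1% of a 1 mL suspension, so if antibiotics have left few survivors, those trapped in coarse pieces can make the difference between a few colonies and a blank plate. With kidney stones, brief beating appears to release more organisms than it kills, while brief hand grinding may miss around a quarter of positives. That estimate is tentative and may not carry over to salivary stones, so build in a check.

1. Use spare material to find the shortest run that gives a slurry on your instrument, starting from 15 seconds at about 8,000 rpm.
2. Divide each stone into portions of matching mass, record the weights, and randomly assign one to beating and one to your pestle.
3. Put the first in a reinforced tube with metal beads and 1 mL of sterile buffer, such as 30% glycerol in phosphate-buffered saline. Beat it once. Grind the second in the same volume for a fixed time.
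4. Carry a stone-free blank through each procedure.
5. Plate 10 µL each on blood and MacConkey agar, and incubate at 37°C in 5% carbon dioxide for 48–72 hours.
6. Identify all growth, however sparse. Multiply colonies by 100 to obtain CFU/mL.
7. Count the stones positive only by beating, b, and only by grinding, c. The gain among n stones is (b − c)/n. Use the exact McNemar test, which gives a two-sided P of 2 × 0.5^b when c is zero.
8. Check whether heavier portions explain the disagreements, and compare extra isolates with the blanks and pus cultures.

Report your proportion as growth under these conditions. They miss anaerobes and some fastidious organisms, both common in the mouth, and oral flora picked up during removal can also grow.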